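To make a guanidine, a chemist can activate a thiourea with iodine and let an amine attack the resulting intermediate. You also need a base. But with a secondary amine as your partner, the base tetramethylpiperidine grabs some of that intermediate itself, and your yield drops.

Now think of yeast engineers, who tether enzymes to fat droplets to speed up a pathway. Tether several, and you can get less product than with the best one alone, probably because space runs out. Different mechanisms, but each has too many users for one resource.

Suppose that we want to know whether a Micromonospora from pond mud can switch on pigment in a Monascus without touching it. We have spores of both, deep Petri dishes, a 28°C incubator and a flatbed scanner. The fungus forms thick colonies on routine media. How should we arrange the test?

Notice that our responder can multiply enormously, while its stimulus comes from one small source. The more users, the less each tends to get. So for intermediate or droplet space, read bacterial signal, and for the rivals, read neighbouring hyphae. We could miss real induction. In Aspergillus nidulans even minimal medium gives growth too dense to show it well, possibly for this reason. In Monascus, that needs testing.

Our chemist can choose a base that doesn't compete. We can only have fewer hyphae. So pour salts agar with no added carbon or nitrogen, cut two 15 mm wells, and give each organism its own plug of medium. First confirm that the fungus spreads and stays pale by itself. Then try the pair at several distances, alongside routine plates, and watch the sparse edge nearest the bacterium.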